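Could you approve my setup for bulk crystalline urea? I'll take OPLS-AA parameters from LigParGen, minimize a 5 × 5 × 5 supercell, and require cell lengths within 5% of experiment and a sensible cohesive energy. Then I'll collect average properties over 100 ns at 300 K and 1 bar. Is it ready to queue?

Your criteria check that the model looks right, and leave its behaviour untested. Such screens admit failures because working takes more than they ask. A bacterial gene can keep its reading frame after a repeat lengthens yet, for unknown reasons, yield an inactive enzyme. Your minimized cell is that intact frame, and would have you reporting crystal properties without a crystal.

LigParGen's version is effectively a different force field from tabulated OPLS-AA. Its stronger charges appear to be what turns urea into a dense amorphous solid within 10 ns, and both your criteria can miss this. Change to tabulated parameters and run a 10 ns pilot with each axis scaled independently. Queue the long job once the trajectory shows the experimental packing intact.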